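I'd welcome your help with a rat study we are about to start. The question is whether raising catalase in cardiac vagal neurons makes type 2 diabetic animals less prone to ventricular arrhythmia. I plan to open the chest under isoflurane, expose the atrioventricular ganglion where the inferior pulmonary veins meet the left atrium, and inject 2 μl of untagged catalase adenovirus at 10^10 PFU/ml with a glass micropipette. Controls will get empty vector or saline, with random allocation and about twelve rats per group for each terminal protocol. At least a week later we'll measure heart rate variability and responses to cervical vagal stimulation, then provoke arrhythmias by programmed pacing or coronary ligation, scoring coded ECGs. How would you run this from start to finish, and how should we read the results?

I calculate that 2 μl delivers 2 × 10^7 PFU to roughly thousands of neurons, so virus should not be limiting. That volume forms a sphere about 1.6 mm across, so some will reach adjacent fat and atrium. Direct ventricular protection would require much wider transduction, which is unlikely and can be checked by staining.

Timing also matters, because adenoviral expression rises within days and can fade over several weeks. Testing at seven to fourteen days should capture it, while empty vector accounts for inflammation.

Finally, heart rate variability reflects sinus node control, whereas this ganglion preferentially influences atrioventricular conduction and the ventricles. The territories overlap, but unchanged variability would not mean that treatment failed.

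I would proceed, confirming diabetes, randomising, and injecting slowly in ventilated rats with postoperative analgesia. At a fixed day in that window, I would record conscious ECGs, then measure PR interval and ventricular pressure responses to graded vagal stimulation, pacing the atria where needed. After recovery to baseline, separate cohorts would undergo programmed pacing or ligation at matched temperature and anaesthetic depth. I would use a predefined arrhythmia score, since twelve rats detect only large differences in incidence, count arrhythmic deaths, and measure the ischaemic area at risk. Catalase staining with a cholinergic marker would confirm delivery.

Lower scores than with empty vector, together with stronger vagal responses and raised neuronal catalase, would support your hypothesis. Equal benefit from both viruses would indicate a vector effect, and a null result with confirmed expression would argue against large protection.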